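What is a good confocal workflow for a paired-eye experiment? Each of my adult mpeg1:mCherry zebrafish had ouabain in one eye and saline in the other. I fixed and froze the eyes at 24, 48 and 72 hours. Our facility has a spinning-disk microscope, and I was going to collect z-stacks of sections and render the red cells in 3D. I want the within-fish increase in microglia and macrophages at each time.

Add an L-plastin stain and base your count on that. Almost every leukocyte in the saline eye should be red, but many apparent macrophages in the lesioned eye will not be. They may be slow to switch the reporter on, or may have turned it down. Neither pairing nor optical sectioning corrects this, so red objects would understate the increase.

1. Cut 5 µm cryosections from both eyes and keep adjacent ones for identification.
2. Block for 30 minutes in 20% goat serum. Incubate overnight with titrated rabbit anti-zebrafish L-plastin, apply a far-red secondary for one hour, and add DAPI.
3. Image three or four non-adjacent sections per eye. Trace the region between the bases of the outer nuclear and ganglion cell layers. If the latter is gone, use the edge of dense DAPI staining. Include the outer layers if you want the whole retina, watching for red photoreceptor autofluorescence.
4. Step through each stack and count each intact nucleus within L-plastin-positive cytoplasm once. **Do not require mCherry, even as a second marker.** Exclude ingested pyknotic nuclei.
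5. Calculate 100 × count / length in µm along the outer nuclear layer's base, because area changes with swelling. Average by eye and subtract the saline value from the ouabain value.
6. At every time point, stain for Mpx, on a separate section if that antibody is also rabbit. Expect few neutrophils.
7. Examine H&E sections too. Macrophages are irregular and contain vacuoles and debris, while neutrophils have banded or segmented nuclei. If macrophages dominate and neutrophils are scarce, report microglia plus macrophages. Otherwise, subtract neutrophil density or call the result total leukocytes.
8. Record 1 − (double-positive cells / L-plastin-positive cells) for each time.

That last step matters because the evidence comes from few fish and one lesion model, and gives no correction factor. The identification rests on morphology and Mpx, and reporter status will not tell you which cells were recruited.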